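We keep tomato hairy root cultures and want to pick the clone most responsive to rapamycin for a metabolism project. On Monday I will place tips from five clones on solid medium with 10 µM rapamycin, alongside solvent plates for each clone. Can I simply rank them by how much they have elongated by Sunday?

Mark every tip's position on Monday and every 24 hours afterwards. Rapamycin's effect on solid medium can wear off in a day or two, possibly as it precipitates, so Sunday's total could conceal your best responder. That warning rests on limited Arabidopsis evidence, and your marks will show whether it applies to tomato.

Measure between marks, then divide each clone's average treated elongation by its own solvent average for the same day. Rank clones over one common period while those ratios remain depressed. The lowest ratio indicates the strongest response.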